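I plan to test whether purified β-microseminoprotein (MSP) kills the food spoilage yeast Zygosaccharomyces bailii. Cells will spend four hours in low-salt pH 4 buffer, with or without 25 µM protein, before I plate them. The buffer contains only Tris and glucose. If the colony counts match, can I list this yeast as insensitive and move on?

Matching counts can come from an insensitive yeast, damaged protein, or protein whose activity is hidden. Against Candida albicans, MSP can look inactive in acidic buffer without added calcium, yet kill once EDTA is added. For your yeast, that is a risk to check. Run buffer, 25 µM EDTA, 25 µM MSP, and both together, with the same four conditions on C. albicans. If only the combination kills your yeast, report killing that requires EDTA. Call it insensitive under these conditions only if it survives throughout while the lot kills C. albicans.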